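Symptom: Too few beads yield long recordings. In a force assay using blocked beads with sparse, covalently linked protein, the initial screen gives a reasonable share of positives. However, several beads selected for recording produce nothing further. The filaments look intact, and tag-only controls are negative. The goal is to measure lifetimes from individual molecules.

Likely cause: The first pull may have removed protein that was only adsorbed to the blocking layer. Scoring these beads overstates activity and can understate lifetimes. Tag-only controls miss this because they cannot bind filaments.

Check: The frequency is unknown, so run ligand-free beads through the same preparation and assay, including incubation with the complete fusion.

Remedy: Watch long enough to expect about six events, and accept only beads giving at least two under load. List single-event beads separately, count them among those tested, and discard their lifetimes. If ligand-free beads pass, improve washing or demand more events.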